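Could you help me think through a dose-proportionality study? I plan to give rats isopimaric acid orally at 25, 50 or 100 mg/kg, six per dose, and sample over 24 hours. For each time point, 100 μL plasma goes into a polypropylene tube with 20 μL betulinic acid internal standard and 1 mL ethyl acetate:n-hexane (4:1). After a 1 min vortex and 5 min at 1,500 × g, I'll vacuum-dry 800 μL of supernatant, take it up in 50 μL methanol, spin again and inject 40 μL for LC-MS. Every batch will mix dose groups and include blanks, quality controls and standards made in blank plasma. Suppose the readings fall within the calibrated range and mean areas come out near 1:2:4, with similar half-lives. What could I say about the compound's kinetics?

Let's start with what could bend or fake a 1:2:4 pattern. We extract only once, briefly and without acid, so some of this albumin-bound carboxylic acid could stay in the plasma. But it is very lipophilic, and we have roughly eight volumes of solvent, rich in ethyl acetate, which disrupts protein binding. Recovery should be adequate. Even if it were only 60%, our plasma standards would lose the same fraction, and the readings are within range.

To mislead us, recovery would have to change substantially with concentration or dose group in a way the standards didn't share. The solvent is nowhere near saturation, the groups are mixed within batches, and erratic extraction would show in the quality controls. Taking only 800 μL is likewise harmless, because the internal standard is already present.

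We might also worry about methanol evaporating from a 50 μL extract. That concentrates analyte and internal standard together, leaving their ratio intact.

Then there is the biology. Oral area reflects bioavailability divided by clearance, so saturating absorption could hide saturating elimination. They would have to cancel across all three doses, though, and saturated elimination would tend to lengthen the half-life. That coincidence is unlikely.

So we can say that exposure is approximately dose-proportional from 25 to 100 mg/kg, consistent with linear kinetics and constant apparent oral clearance after a single dose. We should report dose-normalised AUC and Cmax, and the log AUC versus log dose slope, which should be near one. Absolute bioavailability and true clearance would need an intravenous group.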